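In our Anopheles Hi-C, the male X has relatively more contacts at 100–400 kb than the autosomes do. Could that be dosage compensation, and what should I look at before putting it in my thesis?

Yes, it could be. Anopheles males upregulate their single X roughly twofold, and a more active chromosome could fold differently. However, a difference from the autosomes doesn't establish that, so first compare the male X with the female X from the same tissue and stage. Plot contact probability against distance for each arm, normalise over the same distance range, and compare the X/autosome ratio between sexes in each replicate.

I'd check these alternatives in order:

- The X may fold differently in both sexes because of its gene density, repeats and domain sizes. If females show the same bump, only an additional male excess is a candidate for compensation.
- Half the coverage changes filtering and balancing. Downsample female X pairs to the male count, mask the same bins, and rebalance.
- The male X has no pairing partner. Besides losing contacts between homologues, which count as cis, a lone fibre may be more flexible and make relatively more mid- and long-range contacts, mimicking compensation. Neither downsampling nor phasing female reads controls for this, since those chromosomes folded while paired. The effect is uncertain in Anopheles, but you can estimate it by simulating the X paired and unpaired with chromatin states fixed.
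- A few regions may drive the average. Exclude pericentric heterochromatin, repeats shared with the Y, and any inversions or assembly errors, then see whether the effect persists along the arm.

If it survives, use matched RNA-seq to confirm compensation in your tissue. Then ask whether the male excess is stronger around expressed, compensated genes than around silent ones. An excess shared by silent regions fits lost pairing, while an extra gain at compensated genes suggests activity contributes too. Samples containing much testis complicate this because the germline X is regulated differently.

The direct test in A. gambiae would be Hi-C in males lacking the compensation factor SOA, which still have one unpaired X. Drosophila is only an analogy here, since it uses different machinery.

You don't need that experiment to include the result. If the checks hold, you could write: "The male X shows a relative enrichment of contacts at 100–400 kb, which may reflect dosage compensation, altered folding in the absence of homologue pairing, or both."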